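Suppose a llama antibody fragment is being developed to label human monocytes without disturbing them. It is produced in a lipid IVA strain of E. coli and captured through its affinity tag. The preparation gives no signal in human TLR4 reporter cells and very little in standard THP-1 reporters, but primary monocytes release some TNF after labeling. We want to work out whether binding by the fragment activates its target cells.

Start with what enters the tube. Affinity purification delivers the fragment plus any bacterial molecules that travel with it. The strain eliminates LPS that activates human TLR4, but it still makes lipoproteins, which stimulate TLR2. TNF could therefore come from either fragment or passengers.

Next consider each detector. A TLR4-only cell cannot report TLR2 ligands. Standard THP-1 cells may detect synthetic lipopeptides readily yet respond feebly to the passengers, probably because they have little CD14 to amplify the signal. Primary monocytes have plenty. Contamination alone could thus explain all three observations.

Now consider separation. Polymyxin B binds the lipid A region of LPS, and binding does not require that lipid to activate human cells. Lipoproteins associated with lipid IVA could follow it onto the resin. This mechanism is unproven, but the resin can sharply lower the activity. The procedure follows from these considerations.

1. A comparison needs a starting reference, so dialyze into 150 mM NaCl with phosphate at pH 7.4, bring the fragment to 1 mg/ml and hold some back.
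2. Capture needs contact, so take 200 µl of polymyxin B resin per milligram, rinse twice with endotoxin-free PBS and mix continuously with the fragment for 8 hours at room temperature. Experience across proteins is scant, so first verify stability and recovery at small scale.
3. Losing fragment would also lower the signal, so remove the beads, sterile-filter and measure concentration again before freezing aliquots.
4. The detector must see the passengers, so choose THP-1 NF-κB reporters given TLR4, MD2 and CD14. Expose 50,000 cells in 100 µl to equal concentrations of treated and reference fragment, bracketing the labeling dose. Run buffer, ultrapure LPS and synthetic lipopeptide alongside, and read viable-cell fluorescence at 24 hours.
5. The goal is buffer-level signal at that dose, so answer residual activity with fresh resin or mammalian production.

Finally, depletion does not prove absence. Attribute TNF to the fragment only if a mammalian-made version also induces it.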